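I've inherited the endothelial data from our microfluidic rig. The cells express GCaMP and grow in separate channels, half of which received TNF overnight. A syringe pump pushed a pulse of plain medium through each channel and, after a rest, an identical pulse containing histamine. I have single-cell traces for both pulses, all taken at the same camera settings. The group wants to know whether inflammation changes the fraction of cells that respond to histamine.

A pump pulse applies shear, and TNF might change how readily these cells react to it. If so, my blank contains real calcium signals. With about a tenth of the cells reacting, its mean plus three SD would reach the height of a full response, and I could miss many histamine responders in the inflamed channels.

So my first job is to fix an upper limit, C. I'll pool medium pulses from untreated channels and put C above their noise but below unmistakable histamine transients. If those overlap heavily, this won't work.

Taking ΔF as smoothed peak minus the baseline just before each pulse, I'll use all cells in a channel to get cutoff = min(mean medium ΔF + 3 SD, C). Histamine ΔF above that cutoff counts as positive. Medium ΔF above C goes into a separate percentage for shear sensitivity.

The histamine pulse applies shear too, so I'll recheck among medium-negative cells, a selected subset, and request an antagonist control. This rule has support from only one neuronal culture system. I'll therefore vary C and inspect capped channels for technical noise, which could produce false positives.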